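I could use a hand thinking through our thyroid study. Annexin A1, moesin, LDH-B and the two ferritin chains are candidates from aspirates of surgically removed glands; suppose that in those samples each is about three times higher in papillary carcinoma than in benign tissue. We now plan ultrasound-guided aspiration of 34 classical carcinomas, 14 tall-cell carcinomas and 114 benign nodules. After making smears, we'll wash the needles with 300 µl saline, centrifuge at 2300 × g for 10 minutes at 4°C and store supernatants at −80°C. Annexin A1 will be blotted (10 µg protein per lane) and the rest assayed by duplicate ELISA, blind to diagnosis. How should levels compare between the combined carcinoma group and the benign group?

Your surgical samples predict that all five proteins will be higher in the carcinomas.

That could fail if needle washes sampled substantially different material from aspirates of excised glands. Both, however, collect cells and fluid from inside the lesion. Washes are dilute and may contain more blood, which can add scatter and narrow the gap, but your carcinomas and benign nodules will be collected and processed identically and compared with each other. Erasing a threefold difference would take overwhelming contamination or a strong opposing bias between diagnoses, and nothing here suggests either.

Expect annexin A1, moesin, LDH-B and both ferritin chains to be higher on average in the 48 carcinomas than in the 114 benign nodules, though not necessarily by exactly threefold.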